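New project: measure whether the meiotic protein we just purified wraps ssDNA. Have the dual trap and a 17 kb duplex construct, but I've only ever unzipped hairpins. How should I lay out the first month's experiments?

Build the month around one comparison, the extension of the same ssDNA molecule with and without protein at low, constant force. Wrapping should produce shortening that saturates and reverses under tension.

Spend the first week making ssDNA reliably. Check now that both attachment labels are on the same strand, at its two ends, because otherwise melting breaks the tether. Your duplex should measure about 5.8 µm and overstretch near 65 pN. Pull just past the plateau in low salt, around 10 mM Tris, and hold for 10 to 30 seconds under gentle flow to remove the free strand. Expect an ssDNA contour length near 9.5 µm. Relax and restretch in assay buffer to confirm that the plateau is gone, since a protein that couples a leftover strand to the taut one can spread the load and mimic wrapping. If peeling stalls, brief exposure to sodium hydroxide helps. Use biotin at both ends and handle the DNA gently, since one nick in the tethered strand is fatal.

In week two, record bare curves in assay buffer, then try 1, 10 and 100 nM protein at about 12 pN, going higher if nothing binds. Allow five to ten minutes each for binding and washout. Long ssDNA folds on itself below roughly 10 pN, so start with 50 to 100 mM salt and omit magnesium unless needed. If the protein is an ATPase, compare with and without magnesium and ATP.

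Use week three for clamps at 3, 5, 10, 20 and 40 pN and slow stretch and release cycles, aiming for five to ten molecules per key condition. Stop the flow while measuring, as drag biases the force. Watch washouts closely, because further shortening suggests that crowded proteins are gaining room to wrap.

Keep week four for repeats and alternative explanations. Large, irregular rips suggest bridging or aggregation, whereas a consistent release size favours wrapping. Simple bending also shortens DNA, so seek support from FRET, AFM or a binding surface mutant. If the long tether proves troublesome, put about 70 thymidines between your hairpin handles, which is also the better construct for resolving individual wrapping events.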